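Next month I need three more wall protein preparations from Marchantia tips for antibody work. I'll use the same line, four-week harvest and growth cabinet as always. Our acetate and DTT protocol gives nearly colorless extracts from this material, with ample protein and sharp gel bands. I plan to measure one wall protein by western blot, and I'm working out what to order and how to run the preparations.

Marchantia walls in acetate make me think of browning. Tips from five-week-old thalli, processed at pH 4.6, give extracts that are dark brown or close to black even with DTT, and a 10DG desalting column doesn't clean them up. Grinding those tips with 10 mM TCEP, 20 mM DTT and polyvinylpolypyrrolidone (PVPP) gives a usable light brown extract. If mine were darkening, I'd try that whole mixture from the first grind on a little tissue, next to DTT without TCEP and with the pH checked.

But this line, at this age and from this cabinet, gives nearly colorless extracts with good protein in our present buffer. That is already the outcome I'd be changing the recipe to get. Whatever drives the darkening elsewhere, I have nothing here to correct, and a new buffer would make these preparations harder to compare with our others.

So the work goes as usual. First, I'll grow three independent batches and cut the tips at four weeks, weighing out our normal amount. Second, I'll make the acetate buffer, add fresh DTT and protease inhibitors, check the pH and chill it. Third, I'll grind cold and purify the walls with our standard washes, keeping the same schedule for each batch. Fourth, I'll extract with salt and desalt, noting the color as I always do. Fifth, I'll measure protein and run an aliquot on SDS-PAGE to confirm the familiar band pattern. Last, I'll load equal amounts for the blot, use a total protein stain to check loading and transfer, and freeze what remains in aliquots.

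The order only needs to cover DTT, inhibitors, columns and blotting supplies. I'm keeping our protocol and starting the plants on Monday.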